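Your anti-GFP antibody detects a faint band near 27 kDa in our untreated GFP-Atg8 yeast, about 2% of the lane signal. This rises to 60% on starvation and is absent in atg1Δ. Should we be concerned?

No, that is the expected pattern. The 27 kDa band is free GFP, which resists degradation after GFP-Atg8 reaches the vacuole. Growing yeast deliver a little Atg8 there through basal autophagy and the Cvt pathway, so about 2% in untreated cells is entirely normal.

Your controls support this. Both pathways need Atg1, so the band's absence in atg1Δ argues strongly against antibody cross-reactivity or cleavage during lysis. The rise to 60% on starvation shows robust induction and gives you plenty of range for detecting partial defects.

Carry on with the same antibody and protocol. Report free GFP as a fraction of free GFP plus full-length GFP-Atg8 (about 40 kDa) in each lane, and show the untreated value alongside the starved one. That ratio is more useful than free GFP alone, because starvation also raises expression from the ATG8 promoter. Use an exposure in which neither band is saturated, and bear in mind that a 2% signal is sensitive to background subtraction, so small differences between untreated samples deserve little weight.

To keep the baseline steady, harvest untreated cultures at a consistent mid-log density, around OD600 0.5 to 0.8, and process or freeze them promptly. Dense cultures, or cells left sitting in water, begin to induce autophagy on their own.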